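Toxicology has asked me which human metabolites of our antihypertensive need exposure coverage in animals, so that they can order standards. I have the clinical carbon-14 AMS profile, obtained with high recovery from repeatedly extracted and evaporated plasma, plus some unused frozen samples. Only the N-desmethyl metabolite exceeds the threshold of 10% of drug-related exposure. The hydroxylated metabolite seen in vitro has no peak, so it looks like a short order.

My shortlist assumes that those peaks existed before extraction. Yet workup can convert a hydroxylated metabolite into N-desmethyl at full recovery, so I could be overlooking one compound and overrating another.

Before answering, I'll compare the processed extract by LC-MS with unused plasma spanning the same times, precipitated once in the cold and injected promptly without evaporation. If I confirm the hydroxylated metabolite only there, it circulates, and my N-desmethyl percentage may combine the two. I'll then need calibrated, stability-controlled assays before judging either against 10%, because raw LC-MS responses aren't comparable.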